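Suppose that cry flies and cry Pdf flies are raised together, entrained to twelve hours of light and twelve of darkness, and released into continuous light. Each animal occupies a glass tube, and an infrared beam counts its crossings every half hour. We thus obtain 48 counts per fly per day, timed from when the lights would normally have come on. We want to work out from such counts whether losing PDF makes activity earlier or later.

Begin with what sets the peak. For genotype g, intensity I and cycle n, write approximately

peak = A(g, I) + n × (period − 24) + noise, modulo 24,

where A is the phase apart from accumulated drift. Intensity belongs here because flies without CRY still see. For controls, the peak is nearly independent of I. Without PDF as well, it varies by many hours, for reasons that remain unsettled.

Subtracting the control therefore leaves a function of I, which can be positive in dim light and negative in bright light. More flies at one intensity reduce noise but still estimate only one point on that function. The procedure follows from this.

1. Sample the function at about 30, 300 and 1,000 lux, measured at the tubes, with about 30 flies per genotype at each. Hold entrainment and temperature fixed. Note lamp type and, ideally, irradiance, since lux transfers poorly between spectra.
2. Keep n small. Mutant periods are roughly two hours shorter, and their rhythms fade in four or five cycles, so use day two. Some drift remains even then.
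3. For that day's counts y at hours t, calculate a = Σy cos(ωt) and b = Σy sin(ωt), with ω = 2π/24. The fitted cosine peaks at p = atan2(b, a)/ω, modulo 24.
4. Because time wraps, average each group as M = atan2(Σsin(ωp), Σcos(ωp))/ω.
5. Calculate D(I) = ((mutant M − control M + 12) mod 24) − 12. Positive values mean later activity.
6. Bootstrap flies within groups to test whether D changes with I. Add intermediate intensities where jumps approach twelve hours, since their direction is ambiguous.
7. Record nine days to report period and rhythmicity, and repeat the series, because runs can differ by two or three hours.

A general advance or delay follows only if D keeps its sign across intensities. Since only movement entered this derivation, a claim about the clock itself also requires PER measurements in clock neurons.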